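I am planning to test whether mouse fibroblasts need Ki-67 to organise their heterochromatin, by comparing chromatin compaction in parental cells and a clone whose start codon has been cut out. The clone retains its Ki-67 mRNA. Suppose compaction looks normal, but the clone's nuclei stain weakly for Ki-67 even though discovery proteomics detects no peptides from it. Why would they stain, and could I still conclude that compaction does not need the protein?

Most people would first omit the primary antibody, but that cannot distinguish its cross-reactions from real Ki-67. Such mutants can make a little protein that proteomics misses. In a mouse fibroblast line, the residual signal is known to depend on the surviving transcript. The route is unsettled, and could be a downstream start, a noncanonical start or an alternative transcript.

Leave your staining unresolved and unsubtracted. Make an independent deletion of the whole coding region, verify its locus and loss of transcript and protein, and stain it alongside. Call Ki-67 unnecessary only if that null also compacts its chromatin normally.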